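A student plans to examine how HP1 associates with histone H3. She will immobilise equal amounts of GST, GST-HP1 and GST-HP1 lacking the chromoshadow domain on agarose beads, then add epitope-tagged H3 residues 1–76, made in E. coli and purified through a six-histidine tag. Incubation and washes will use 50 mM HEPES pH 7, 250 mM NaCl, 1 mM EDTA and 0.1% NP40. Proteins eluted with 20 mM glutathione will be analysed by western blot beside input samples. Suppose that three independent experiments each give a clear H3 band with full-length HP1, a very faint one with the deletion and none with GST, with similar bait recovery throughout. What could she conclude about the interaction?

The blot reports tagged H3 that stayed with the beads through washing and was released by glutathione. If H3 had no affinity for HP1 and merely stuck to agarose or GST, or precipitated, it should appear similarly across the lanes. The empty GST lane, specific elution and comparable bait recovery argue strongly against that.

Bacterial DNA could produce a signal by bridging two nucleic-acid-binding proteins. To explain this pattern, however, the bridge would have to survive 250 mM NaCl and depend on the chromoshadow domain. HP1 binds DNA rather weakly and mainly through its basic hinge, an electrostatic interaction that this salt substantially weakens. A deletion of the chromoshadow domain should retain the hinge, so bridging alone would be expected to give H3 with both baits. The deletion does remove HP1's own dimerisation, but GST dimerises and the beads present bait densely, preserving much of the avidity. DNA might contribute to the faint residual band, but it is an unlikely source of the strong one. Nuclease treatment would be an optional confirmation.

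Recognition of methylated lysine 9 by the chromodomain cannot account for the signal, because H3 made in E. coli lacks that modification. The bacterial H3 preparation likewise supplies no other histones or eukaryotic adaptors.

She can reasonably conclude that HP1 binds H3 residues 1–76 in vitro, most likely directly, without needing H3K9 methylation, and that efficient binding requires the chromoshadow domain. The experiment does not establish that this domain is sufficient, which H3 residues it contacts, or whether the site is accessible in a nucleosome. Testing the isolated chromoshadow domain against shorter H3 fragments would be the natural next step.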